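Seeing phage T4 take too many reads in a pooled sequencing run, you might hastily blame the library preparation. But the dye used to measure the stocks reads T4 low, probably because sugars on its bases interfere. You add extra DNA to make up a shortage that was never there.

You could be similarly misled by a low endotoxin reading from a worm culture. That assay detects a component of certain bacterial outer membranes. Mycoplasma have none of it, and can flourish unreported. In each case, an unfamiliar variety of the target gets recorded as a smaller amount.

Now take that into pharmacology.

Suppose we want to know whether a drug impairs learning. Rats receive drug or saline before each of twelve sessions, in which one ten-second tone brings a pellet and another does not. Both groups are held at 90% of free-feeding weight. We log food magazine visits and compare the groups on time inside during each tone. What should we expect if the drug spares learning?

You might say matching curves. But time is our dye, and the rat that sits and waits is our ordinary DNA. A rat that pops in repeatedly, or just gets there sooner, registers weakly, like T4, or goes unseen, like mycoplasma. Whether this drug changes response style is unknown, but if it shortens visits, intact learning could look impaired.

Even rats with identical training divide their discrimination differently among time, entries and latency, and the division changes with practice. So report all three, and add a composite tailored to each rat. Reverse latency by subtracting it from ten seconds, z-score the trial measures within the animal across tones and sessions, and take its own first principal component, pointed toward approach. Test group by cue, and group by cue by session. A difference confined to raw measures suggests altered style, while one that survives in the component better supports impairment.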